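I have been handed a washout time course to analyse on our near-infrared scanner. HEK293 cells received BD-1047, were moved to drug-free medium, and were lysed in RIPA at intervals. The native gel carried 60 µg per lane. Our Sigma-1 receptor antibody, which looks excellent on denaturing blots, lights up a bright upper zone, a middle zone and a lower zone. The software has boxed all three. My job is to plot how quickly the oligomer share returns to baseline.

Leave the upper box out, and plot O/(O+P) for each time point, where O is the middle, oligomer signal and P is the lower, protomer signal. That is my plan, because a bright top zone in this much RIPA lysate is likely to be background. The scanner's linear response only means that it measures unwanted binding faithfully. Nor can I lean on our denaturing blots, since the antibody meets different surfaces in native samples. Keeping that box would lift my baseline and flatten the decline.

Before trusting the curve, I need one more membrane. Most importantly, it must carry knockout and parental lysates side by side, because anything remaining in the knockout cannot be receptor. I will load both at 25 and 60 µg, expecting less upper signal at 25, though real bands weaken too. I also want cells given 2 µM BD-1047 for three hours without washout, where this antagonist should raise O at the expense of P.

This pattern has only narrow support across cells and reagents, so my labels stay tentative until that membrane agrees.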